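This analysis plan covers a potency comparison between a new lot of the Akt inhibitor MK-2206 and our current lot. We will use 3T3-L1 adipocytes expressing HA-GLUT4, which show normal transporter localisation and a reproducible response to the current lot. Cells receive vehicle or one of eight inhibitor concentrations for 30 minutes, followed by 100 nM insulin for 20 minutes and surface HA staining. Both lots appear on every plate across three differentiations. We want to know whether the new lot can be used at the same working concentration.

Surface HA will serve as the primary readout. Tagged GLUT4 needs additional qualification when it is used to judge gene depletion, because a reporter with normal drug sensitivity can still miss knockdown effects on the endogenous transporter. This experiment depletes no gene. It measures acute Akt inhibition, to which the line is already known to respond, so a knockdown panel in parental cells is unnecessary.

We will subtract background and average technical replicates. Within each plate, percentage response will equal 100 × (treated signal − basal signal) / (insulin-plus-vehicle signal − basal signal). Wells will be excluded only for cell loss or imaging failure, with lot identity concealed.

For each lot and differentiation, we will fit a four-parameter logistic curve. We will calculate the paired differences in log IC50 and back-transform their mean and 90% confidence interval to obtain a potency ratio. The new lot will be accepted if that interval lies between 0.5 and 2 and maximal inhibition is comparable. Otherwise, we will check the stock concentrations and repeat the titration.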